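In budding yeast, deleting a gene can appear to rescue a temperature-sensitive mutant while the double mutant retains the protein it is supposed to lack. This happens when the excision repair gene RAD14 is deleted in the DNA ligase mutant cdc9-1, and it can recur in independently built strains. If you simply rebuild the strain and confirm its growth, you risk blaming a pathway for harming ligase-deficient cells using a strain that has regained its ligase.

A possible explanation is that cdc9-1, which destabilizes the genome, acquires a suppressor mutation that stabilizes the enzyme. This isn't established, and the deletion itself may instead raise ligase levels.

Recheck screen results by dissecting fresh tetrads and incubating them for three to five days at 25°C or 30°C. This exposes wrong calls, such as a lethal combination scoring as neutral, but cannot reveal retained protein, so measure that too.

Grow the wild type, the single mutant and the double-mutant isolates you scored to mid-log phase at 25°C. Shift them for three hours to 35°C, or your own restrictive condition, and separately to the temperature where you saw rescue. Immunoblot with a loading control. This shows whether the protein is retained, but not why. If the double mutant has more than the single mutant, withhold the pathway claim. If both are equally depleted, continue with genetic tests, because blots miss bypass suppressors.

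A workable next step is to delete a second gene dedicated to the same pathway. For nucleotide excision repair, use RAD2, since RAD1 and RAD10 also act in recombination. Deleting RAD2 does not rescue cdc9-1, which argues against the pathway explanation.

To learn whether the rescue depends on the deletion, first try adding back the deleted gene, backcrossing and sequencing the conditional allele. Rescue that survives add-back and separates from the deletion points to a suppressor. Rescue that follows the deletion and disappears on add-back points to the deletion itself.

Rescue with retained protein is known for this one combination. Whether it extends to other deletions that improve cdc9-1 growth, other alleles or other organisms isn't established. A cdc9-1 survivor carrying a usually lethal PCNA mutation can have slightly more ligase yet grow worse than cdc9-1.

Growth tests suffice to accept a harmful interaction when a second allele agrees, as with RAD59 loss in cdc9-1 and a ligase degron strain. If the rescued mutation is a complete deletion, no protein can return, so use ordinary segregation and complementation tests.

If the protein is retained, report the rescue as associated with restored protein. Propose a pathway role only when the protein stays depleted, a second pathway deletion also rescues, and add-back reverses the rescue.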